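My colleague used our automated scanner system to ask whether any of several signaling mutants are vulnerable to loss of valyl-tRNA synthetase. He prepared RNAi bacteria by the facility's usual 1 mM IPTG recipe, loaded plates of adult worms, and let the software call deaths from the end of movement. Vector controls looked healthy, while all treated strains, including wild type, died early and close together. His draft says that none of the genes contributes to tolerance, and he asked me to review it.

Curves bunch together like this when the genes are irrelevant, but also when an essential function falls so far that no signaling response can compensate. The facility recipe is designed for maximal knockdown, so the second explanation remains open. Frequent imaging times deaths precisely, but it cannot recover a difference that the treatment has removed.

I recommend giving the next scanner run to an induction series. He should prepare bacteria at 0.1, 0.25 and 1 mM IPTG, using one induction period and one seeding density. The agar should initially match each culture, because leaving it at 1 mM could undo the reduction. These concentrations are tentative, particularly for scanner plates, so the criterion should be biological: treated wild type should retain about 80–85% of its control lifespan.

He can then reload the panel at that dose and a neighboring one, with equivalently induced vector plates for every strain. Each mutant needs a log-rank comparison with treated wild type, a comparison of proportional lifespan loss, and a qRT-PCR check of silencing. Until then, the draft should call the outcome inconclusive.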